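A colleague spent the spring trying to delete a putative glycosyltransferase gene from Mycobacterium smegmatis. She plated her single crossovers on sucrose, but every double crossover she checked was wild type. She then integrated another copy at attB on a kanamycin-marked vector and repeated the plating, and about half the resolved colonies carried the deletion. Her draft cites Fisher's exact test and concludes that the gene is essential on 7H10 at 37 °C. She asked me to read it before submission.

The conclusion needs one more experiment. To appear in her screen, a mutant had to arise by recombination, hold its own among wild-type siblings and survive sucrose. The extra copy could help at any of those stages without being needed for ordinary growth, and Fisher's test shows only that recovery differed. A gene can behave just like hers and have a nearly healthy null, although how often this happens is unknown.

She should try to take the extra copy away.

1. Confirm that the native locus is deleted and the attB copy is the only intact one.
2. Transform that strain with an empty, hygromycin-marked vector that integrates at the same site. In parallel, use an equal amount of the same vector carrying the gene.
3. Plate on 7H10 at 37 °C with hygromycin alone, since kanamycin would force cells to keep the old copy. Wait long enough for slow growers.
4. Patch colonies to find those now sensitive to kanamycin. Doubly resistant ones probably retain the gene. Verify the swaps by PCR and Southern blot, making sure that candidate nulls have no intact copy anywhere.
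5. Compare verified swaps per microgram of DNA for the two vectors.

Similar yields mean that the gene is dispensable under these conditions, and that she has her mutant. She can passage it without antibiotic, screen for vector loss to get an unmarked null, measure its growth and complement any defect.

If only the gene-carrying vector swaps in, essentiality is well supported, and regulated depletion can corroborate it. Very rare nulls should be sequenced for suppressors. If neither vector swaps in, the test says nothing, and she should turn to depletion.

Meanwhile, her draft should give the counts and say that deletion succeeded only with a second copy present, which leaves essentiality possible but unproven.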